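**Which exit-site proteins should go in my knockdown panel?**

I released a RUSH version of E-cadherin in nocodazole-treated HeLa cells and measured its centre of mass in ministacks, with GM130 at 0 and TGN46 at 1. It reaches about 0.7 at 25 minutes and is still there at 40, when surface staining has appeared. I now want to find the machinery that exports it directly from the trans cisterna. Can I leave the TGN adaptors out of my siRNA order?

**Best answer:** Keep them in. Cargo still arriving at the cis face averages with cargo in the TGN, so a 30:70 split would also read 0.7. Before ordering, chase for at least 60 minutes, until the ER empties, and see whether the signal reaches TGN46. Use immunogold electron microscopy at plateau times to look for separate cis and TGN peaks. Then blot a soluble furin-site reporter: mostly intact protein in cells with only cleaved protein in medium supports TGN passage. Labs report mixed results, so check that all three agree in your cells.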